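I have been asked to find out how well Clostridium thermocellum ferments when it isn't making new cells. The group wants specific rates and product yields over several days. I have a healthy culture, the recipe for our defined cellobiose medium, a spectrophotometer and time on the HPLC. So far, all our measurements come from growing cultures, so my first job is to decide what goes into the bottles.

My instinct is to remove nitrogen, but does catabolism need it? Ammonium may activate the enzymes that make pyruvate. Whatever the mechanism, I should expect urea-free cells to give out after a day or so with half their sugar unused, and I would underrate them.

So the urea stays, and I'll restrict sulfur. That means no sodium sulfate, chlorides in place of other bulk sulfates, and cysteine down from 0.1 to 0.01 g/L. I'll have little reductant, so my deoxygenation and anaerobic wash must be good.

Starting near OD600 0.65, I should see about one doubling. My clock begins when the curve flattens. I also need a complete-medium control, and a sulfur-limited one without sugar for glycogen products.

I'll track glucose and lactate along with cellobiose, acetate and ethanol. My basis for rates and yields will be moles of cellobiose lost minus half the moles of glucose gained. Each interval gets its own rate, since activity decays, particularly at 55 °C.

These concentrations aren't proven optima, so I'll first check that fermentation outlasts day one in our medium.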